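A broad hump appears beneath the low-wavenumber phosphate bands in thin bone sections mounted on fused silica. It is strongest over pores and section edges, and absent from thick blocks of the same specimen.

The hump is almost certainly Raman scattering from the fused silica. It has a broad band peaking around 440 cm⁻¹, directly under phosphate ν2, and smaller features near 490 and 605 cm⁻¹, the latter overlapping ν4. More laser light reaches the slide through pores and edges, whereas thick blocks keep it out of the sampled volume.

To confirm, record bare slide with the same settings and compare shapes, including the band near 800 cm⁻¹. If they don't match, measure any embedding resin or adhesive, which would also show most in pores.

For existing data, mask pores and edges, then fit the silica spectrum together with a gentle baseline and subtract it. Scale it separately for each spectrum, using the 490 cm⁻¹ feature as a guide. A polynomial alone won't separate it from ν2, leaving ratios such as ν2/amide III biased. Check the corrected values against your thick blocks. If they still disagree, fall back on ν1 at 960 cm⁻¹, where silica contributes little, keeping in mind that it is more sensitive to orientation.

For further measurements on these slides, use a high numerical aperture objective, narrow the confocal pinhole and focus on the top surface. Mount new sections on Raman-grade calcium fluoride, whose single sharp band at 321 cm⁻¹ is clear of the phosphate bands, or on polished stainless steel if you don't need transmitted light.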